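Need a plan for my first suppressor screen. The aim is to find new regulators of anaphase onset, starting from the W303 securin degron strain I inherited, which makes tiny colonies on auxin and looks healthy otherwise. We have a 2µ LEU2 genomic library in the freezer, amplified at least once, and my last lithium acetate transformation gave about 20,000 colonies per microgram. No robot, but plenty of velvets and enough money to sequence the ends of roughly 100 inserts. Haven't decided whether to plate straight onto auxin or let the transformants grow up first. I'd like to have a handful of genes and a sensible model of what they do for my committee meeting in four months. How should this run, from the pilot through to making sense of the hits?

First establish why the strain is sick. Securin both inhibits and activates separase, and a degron can leave excess separase activity, probably because the remaining Pds1 activates without restraining.

Spend two weeks piloting empty vector against PDS1 and centromeric ESP1 plasmids on 0.5 to 1 mM IAA. Use 25°C, since warmth may change what you select for. Digest a dozen library clones to check inserts.

Let transformants grow on SC-Leu first, then replica plate onto auxin, which allows recovery and shows your coverage. By week six, screen 50,000 colonies at 1,000 per plate, oversampling because amplification skews libraries. Retest hits, weed out PDS1 plasmids by vector-anchored PCR or digests, then retransform rescued plasmids before sequencing.

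In month three, group overlapping inserts, subclone single genes and blot Pds1 to discard anything blocking degradation.

Build the model in month four. If extra ESP1 worsened growth, hits probably restrain separase or protect cohesion, and may aggravate esp1-1. If it rescued, expect ESP1 and its helpers. No effect leaves the direction open. Time spindle elongation and sister separation to test anaphase regulation. Rescue of pds1Δ at 37°C indicates bypass, but real inhibitors may fail because the null is short of active separase.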